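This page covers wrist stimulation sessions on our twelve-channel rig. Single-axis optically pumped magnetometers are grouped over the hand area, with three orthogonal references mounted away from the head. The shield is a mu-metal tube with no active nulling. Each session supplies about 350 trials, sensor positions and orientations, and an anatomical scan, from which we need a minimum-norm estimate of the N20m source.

Nearly uniform interference can dominate these recordings even after reference regression, so removing it can be worth losing half the sensor amplitude.

1. Notch out mains, filter at 3–150 Hz and drop bad channels, whose noise would otherwise spread in step 3.
2. Regress out the references to remove the interference they capture.
3. Apply first-order homogeneous field correction to suppress the uniform remainder. Multiply the data by M = I − N pinv(N), with N the n × 3 matrix of unit orientations.
4. Replace lead field L with ML and whiten at rank n − 3, because the model must reflect what was removed.
5. Process the same channels and trials uncorrected, because the benefit is not established for every rig.
6. Compute sensor and source SNR as |peak mean − baseline mean| / baseline standard deviation, using a 3 ms peak window and a −200 to −100 ms baseline. Amplitude alone hides the noise reduction.
7. Keep the correction if SNR improves across participants with a maximum near the central sulcus, where the N20m arises.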